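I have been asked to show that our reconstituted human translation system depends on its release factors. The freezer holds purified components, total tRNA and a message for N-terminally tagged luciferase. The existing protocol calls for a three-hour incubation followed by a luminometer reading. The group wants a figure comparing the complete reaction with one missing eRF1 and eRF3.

I should expect that the two bars might be nearly level. Given hours, ribosomes seem to read through the stop instead of staying parked there, and luciferase can tolerate the extra tail. My figure therefore needs to show size. I will split each reaction between the luminometer and a tag blot, searching the entire omission lane for larger species. If they persist after RNase A, they are probably extended chains rather than peptidyl-tRNA. Not every laboratory sees this, so those paired measurements will also test whether it applies to us.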